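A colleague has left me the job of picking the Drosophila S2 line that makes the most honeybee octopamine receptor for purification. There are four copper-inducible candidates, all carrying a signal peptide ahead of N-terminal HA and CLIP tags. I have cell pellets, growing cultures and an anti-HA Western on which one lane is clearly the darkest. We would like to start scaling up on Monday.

Picking the darkest lane could select whichever line accumulates the most unprocessed protein. Mature, N-glycosylated receptor may dominate yet escape anti-HA, even in SDS. Whether that happens in insect cells is uncertain, so I'll run the same samples against anti-SNAP/CLIP. On that blot, induction with tunicamycin, starting at about 6 µM, should swap the upper, mature band for the lower, immature one. Neither should appear in untransfected S2 cells. I'll rank the lines by the sum of both background-corrected bands divided by the loading control.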